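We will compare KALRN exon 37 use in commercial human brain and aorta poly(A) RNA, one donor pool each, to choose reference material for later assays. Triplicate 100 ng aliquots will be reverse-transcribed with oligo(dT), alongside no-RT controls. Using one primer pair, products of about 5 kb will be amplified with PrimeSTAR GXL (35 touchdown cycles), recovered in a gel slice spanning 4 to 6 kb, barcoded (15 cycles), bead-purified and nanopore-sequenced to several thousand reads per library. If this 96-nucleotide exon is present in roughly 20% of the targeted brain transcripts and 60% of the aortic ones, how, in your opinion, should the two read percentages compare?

The aortic libraries should show about three times the exon 37 inclusion of the brain libraries, close to 60% of reads against 20%.

Both isoforms are amplified from the same primer sites, and 96 nucleotides is only about 2% of a 5 kb product. They will sit well within the same gel slice and behave almost identically during reverse transcription, bead purification and sequencing. An exon of that size is also easy to score despite nanopore errors.

Could 50 cycles in total distort the comparison? As a rough illustration, a 0.5% advantage per cycle for the shorter product would compound to about 1.3-fold, giving 16% inclusion in brain and 54% in aorta. Because both tissues share the protocol, the bias pushes them in the same direction and leaves the gap nearly intact. Sampling several thousand reads adds only about one percentage point of error, and the triplicates will reveal any random drift in early cycles.

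The design is adequate for choosing these two pools as lower- and higher-inclusion reference materials.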